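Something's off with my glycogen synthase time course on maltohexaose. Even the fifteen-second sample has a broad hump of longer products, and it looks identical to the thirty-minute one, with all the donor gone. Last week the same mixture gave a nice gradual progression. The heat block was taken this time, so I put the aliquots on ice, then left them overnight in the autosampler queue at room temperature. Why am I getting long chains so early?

Your aliquots almost certainly kept reacting in the autosampler. Ice only slows the synthase, so once they warmed up, every sample got an overnight incubation and used up the donor. Those samples can only tell you the endpoint.

Repeat with each aliquot going straight into a preheated tube at 95 °C for five minutes. A boiling water bath will do if the block is taken. If you're running HPAEC, quenching into NaOH at 100 mM final is quicker and suits the fifteen-second point, but keep those vials cold and run them promptly, because alkali slowly degrades reducing sugars.

Include a zero with enzyme added under quench conditions, and inject one early sample both immediately and the next morning. Matching traces will confirm that the reaction has stopped.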